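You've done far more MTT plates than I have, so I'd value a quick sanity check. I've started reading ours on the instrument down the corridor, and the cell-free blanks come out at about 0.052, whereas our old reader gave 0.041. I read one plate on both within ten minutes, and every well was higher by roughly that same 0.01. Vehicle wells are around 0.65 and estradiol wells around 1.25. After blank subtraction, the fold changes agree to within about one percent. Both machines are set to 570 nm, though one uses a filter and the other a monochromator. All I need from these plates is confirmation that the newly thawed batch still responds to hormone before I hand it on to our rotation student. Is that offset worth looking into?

No, that offset isn't worth chasing. A constant 0.01 across blanks and samples is an ordinary difference between readers, and blank subtraction removes it. Your same-plate comparison was the right check, and agreement within one percent is better than the usual scatter between replicate wells.

Your blank-corrected values are about 0.60 for vehicle and 1.20 for estradiol, so you have a twofold response at comfortable absorbances. Provided that's about what the line normally gives, the batch is ready to hand on.

Carry on with whichever reader is convenient, using each plate's own blanks from the same read. Give the student these numbers, along with the passage number, serum lot, seeding density and estradiol dose, so they have a benchmark for their first plate.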